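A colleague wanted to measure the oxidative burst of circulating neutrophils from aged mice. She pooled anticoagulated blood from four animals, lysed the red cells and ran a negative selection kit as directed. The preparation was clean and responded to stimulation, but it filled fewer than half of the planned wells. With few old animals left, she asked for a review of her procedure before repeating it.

Most people would first add a slow spin to wash out platelets. That clears the free ones, but mouse neutrophils often have others attached, and those cells probably leave with the unwanted fraction.

She should look for CD41 on Ly6G-positive cells. If it is common, and she needs neither platelets nor native complexes, she should pilot platelet depletion in the living donors. Under an approved protocol, they receive anti-GPIbα at about 2 µg/g intravenously, while controls receive isotype antibody. Gentle handling is essential because of the bleeding risk. Several hours to a day later, she should verify a platelet fall exceeding 90% using CD41 and collect terminal blood.

The deciding figure is purified neutrophils divided by starting neutrophils, since a bigger harvest alone could reflect more circulating cells. Roughly two to three times the yield is plausible, but that estimate is weakly supported and may not hold in aged mice. She should change her routine only if recovery improves and purity, viability, CD62L, CD11b and the burst match the controls.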